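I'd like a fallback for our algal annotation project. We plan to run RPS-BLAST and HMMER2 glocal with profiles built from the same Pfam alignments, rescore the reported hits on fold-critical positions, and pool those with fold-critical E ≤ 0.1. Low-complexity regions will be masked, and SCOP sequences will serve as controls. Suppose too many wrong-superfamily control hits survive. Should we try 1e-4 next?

Either value would be a single bar for two search engines with their own statistics and their own rules about what to report. Rescoring sees only what each engine lets through. If one admits only strong-looking matches, its errors may clear a later bar much more easily than the other's.

This kind of gap occurs between HMMER3 local and HMMER2 glocal. HMMER3's reported false hits look more significant on fold-critical residues, probably in part because they are preselected fragments. RPS-BLAST also reports local matches that survive an initial screen, so I suspect that it leans the same way, but I can't tell you that it does. If so, 1e-4 might leave many of its errors standing, while tightening further for both could needlessly cost you true HMMER2 hits.

Try calibrating the engines separately. HMMER3 needs a cutoff roughly 100 to 1,000 times stricter than HMMER2 glocal, but even that figure is provisional, and RPS-BLAST needs its own measurement. Assign each control superfamily all its corresponding profiles, and call hits to any others negative. For each engine, plot the fraction of reported negatives passing against the fold-critical cutoff, keeping the counts too. If my suspicion is right, the RPS-BLAST curve should rise at smaller E-values. Read off each cutoff at the same target, say 1%, and check both for errors and sensitivity on superfamilies you have held back.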